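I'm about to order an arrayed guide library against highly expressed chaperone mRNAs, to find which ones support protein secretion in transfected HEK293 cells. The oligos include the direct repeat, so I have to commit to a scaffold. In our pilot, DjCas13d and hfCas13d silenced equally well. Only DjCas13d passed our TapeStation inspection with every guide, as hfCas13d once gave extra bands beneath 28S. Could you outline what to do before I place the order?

Put hfCas13d back on your shortlist. Ribosomal fragments cannot disqualify an ortholog, because they may reflect which substrates it favors. DjCas13d can pass that inspection while perturbing hundreds of genes, which could fill your screen with false secretion hits.

Build matched vectors expressing each enzyme and untargeted mCherry. Using your most abundant chaperone, transfect four targeting and four non-targeting wells per enzyme, with shared spacers and the appropriate repeats. Read knockdown and fixed-exposure fluorescence two days later.

For each enzyme, compute targeting divided by non-targeting fluorescence after subtracting background. At equivalent knockdown, order the scaffold for the enzyme nearest one, probably hfCas13d. Check the enzyme-by-guide interaction by two-way ANOVA. Also blot a shared tag in control wells, and unless the dirtier enzyme is the scarcer one, repeat with less of it plus filler DNA.

Support for this assay is narrow and comes from overexpressed targets, so endogenous chaperones may not separate the enzymes. With a whole library at stake, confirm by triplicate RNA-seq against each enzyme's own control.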